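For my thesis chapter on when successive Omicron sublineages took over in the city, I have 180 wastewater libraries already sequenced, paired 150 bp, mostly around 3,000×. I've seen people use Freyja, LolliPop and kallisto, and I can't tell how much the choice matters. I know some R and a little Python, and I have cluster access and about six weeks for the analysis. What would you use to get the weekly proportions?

I'd use Freyja. It is widely used, easy to defend to examiners and well suited to your depth. For major Omicron takeovers, the choice of tool usually matters less than sample quality and how you group lineages.

Align to Wuhan-Hu-1, trim primers with iVar using each batch's scheme (assuming these are amplicons), then run freyja variants and freyja demix as a cluster array job. Start with --depthcutoff 10 and drop libraries with less than about 70% of the genome at 10×. Freeze one software version and barcode file throughout, and try ten libraries first.

In R, sum the calls into the groups your chapter discusses, such as BA.1, BA.2, BA.4, BA.5, BQ.1 and XBB, because close relatives are poorly resolved. Expand the Pango aliases first so that descendants land in the right group. Average by week, weighting sites by population, then fit a multinomial logistic model and report when each group overtook its predecessor. Bootstrap samples for the intervals, since resampling reads understates the uncertainty.

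LolliPop is better if your series is sparse or noisy, because it shares information across dates. I'd skip kallisto, whose results depend heavily on the reference set you build.

If you need a finer split, such as BQ.1 versus BQ.1.1, run those weeks through WEPP, which fits individual genomes from the full phylogeny before summing by lineage. Freyja uses one barcode per lineage, so genomes sharing a neighbor's mutations can skew the split in a way that depth won't fix and bootstraps won't show.

Allow two weeks for processing and two for modelling, leaving two to compare against regional clinical sequences and check that your dates survive a stricter coverage filter.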